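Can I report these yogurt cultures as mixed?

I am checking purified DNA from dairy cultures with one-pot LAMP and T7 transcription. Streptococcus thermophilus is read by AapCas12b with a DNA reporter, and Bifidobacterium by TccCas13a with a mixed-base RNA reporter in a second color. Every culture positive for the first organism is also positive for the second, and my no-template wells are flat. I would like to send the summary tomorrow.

That summary could list Bifidobacterium in cultures that have none. Once the streptococcal target activates AapCas12b, the enzyme can cleave your RNA reporter too. Flat no-template wells cannot exclude this, since Cas12b is inactive there.

Experience with this pairing is inconsistent, so let your own mixture decide. Add plenty of synthetic S. thermophilus target by itself and compare the second color with a no-target well. If it remains at baseline, keep your assay.

If it rises, withhold the Bifidobacterium calls and repeat without Cas13a. A signal that persists and depends on activated Cas12b means you need another reporter. Give AapCas12b a poly(T) DNA reporter, and read Bifidobacterium with HheCas13a and poly(U), an RNA that AapCas12b leaves alone. HheCas13a can fail in one pot, so first screen primers and guides for a usable signal. TccCas13a would then be suitable only for an internal control.

Before retesting cultures, run no target, each target and both together. Abundant streptococcal target alone must leave the poly(U) channel at background.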